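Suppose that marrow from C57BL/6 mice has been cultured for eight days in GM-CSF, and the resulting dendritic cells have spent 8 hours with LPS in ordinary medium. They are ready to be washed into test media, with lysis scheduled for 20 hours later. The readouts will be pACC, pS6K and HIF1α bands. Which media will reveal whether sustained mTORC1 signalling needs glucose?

The pS6K band responds to energy shortage, because AMPK inhibits mTORC1. Now, ATP supply equals glycolytic ATP plus respiratory ATP. After LPS, nitric oxide suppresses the second term. Galactose shrinks the first term but stops nitric oxide production, so the second grows. AMPK therefore stays off and pS6K persists, although HIF1α, which separately needs glucose, is lost.

It follows that the test must withdraw glucose without substitution. Compare 10 mM with 2 mM and below in dialysed serum, and look for weaker pS6K alongside stronger pACC in living cells.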